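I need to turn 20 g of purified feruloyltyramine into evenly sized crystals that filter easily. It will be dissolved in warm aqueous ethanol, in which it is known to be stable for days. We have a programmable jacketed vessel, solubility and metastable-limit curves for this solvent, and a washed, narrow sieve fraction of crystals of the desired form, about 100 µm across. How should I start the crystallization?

Decomposition on warming would be the first concern, but the known stability disposes of it.

I do hesitate over adding solid ahead of a filtration, since too many growth sites can leave every particle small. That probably explains why seeding this compound in live E. coli broth worsens filtration, so that there it is better left to nucleate alone and filtered fresh.

That explanation needs a large, uncontrolled number of particles. Here I have seeds of known size in a clean solution, and can hold it inside a measured metastable zone. These are the textbook conditions for seeding, with the dose setting the particle count.

I'll dissolve everything, cool to just inside that zone, and add 0.2 g of the sieved crystals. A hundredfold gain in mass should make them roughly four to five times wider. After an hour's hold with gentle stirring, I'll cool slowly, filter and wash as usual.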